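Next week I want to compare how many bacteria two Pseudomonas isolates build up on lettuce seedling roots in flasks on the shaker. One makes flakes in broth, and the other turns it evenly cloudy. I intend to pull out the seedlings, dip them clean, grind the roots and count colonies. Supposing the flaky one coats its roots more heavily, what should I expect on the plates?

Above all, I must keep the dipping liquid and plate it, along with any flakes that drop as I lift each seedling. The heavier coat might otherwise give an equal or lower count. Aggregating derivatives of one Bacillus thuringiensis strain can lose most of their biofilm when Arabidopsis roots are moved out of shaken liquid and washed. For Pseudomonas on lettuce, that is a risk I need to check.

So I'll handle both isolates side by side, with the same gentle dip in fresh medium, and take pictures in the flask and after dipping. I'll break up the root and dip samples until the microscope shows single cells, since a whole flake can yield just one colony. I'll plate the flask liquid too. Its free cells per microliter, times the microliters carried across, come off the dip count.

If both isolates shed little, or about the same proportion, my original plan will do. If the flaky one sheds far more of its population and restoring those cells changes the winner, I'll start by comparing root and corrected dip counts added together.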